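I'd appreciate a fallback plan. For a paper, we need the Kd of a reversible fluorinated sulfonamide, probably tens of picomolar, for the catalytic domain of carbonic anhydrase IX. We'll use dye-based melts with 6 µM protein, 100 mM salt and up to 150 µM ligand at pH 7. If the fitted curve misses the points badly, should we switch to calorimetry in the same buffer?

Before changing instruments, consider what the fit demands: free and bound states must interconvert quickly compared with the run. The strongest interactions are often the longest lived, so they are the likeliest to break that rule.

We suspect, without direct proof, that this is why such inhibitors can give a step in melting temperature at 1:1 followed by a level line. Your software would try to draw a rising curve through that line, and you would publish too weak an affinity. Calorimetry at pH 7 won't rescue you, as its isotherm will be too steep to yield Kd.

Keep the melts. Establish the active protein concentration, and crowd your doses between 3 and 12 µM. If the step finishes at one equivalent, require the depletion model to hit the ligand-free melting temperature and the first saturated point. Show the others unfitted.

Next, loosen the binding by going to pH 5, and repeat with unfolding parameters determined there. Use the pKa values of the sulfonamide and zinc-bound water to turn both estimates into intrinsic constants. Twofold agreement would support your value, though it shows only consistency. For independent evidence, do the calorimetry near pH 10, where binding should be nanomolar.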